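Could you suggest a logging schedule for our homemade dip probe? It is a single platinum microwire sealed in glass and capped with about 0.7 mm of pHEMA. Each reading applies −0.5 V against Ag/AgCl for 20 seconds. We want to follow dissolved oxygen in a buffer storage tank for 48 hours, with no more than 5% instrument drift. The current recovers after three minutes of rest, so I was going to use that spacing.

Begin with hourly readings. Three minutes lets oxygen return, but repeated pulsing under thick pHEMA can itself raise the current magnitude by tens of percent daily, so you must limit the pulse count.

Use interval ≥ kT/E, with k the percentage gain per pulse, T the duration and E the allowed drift. Taking k as 0.1 gives 0.1 × 2,880/5, or about 60 minutes.

That k is tentative and may differ for your probe. Run the full schedule in air-saturated, protein-free buffer at constant temperature, divide the percentage gain by the number of pulses, and recalculate.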